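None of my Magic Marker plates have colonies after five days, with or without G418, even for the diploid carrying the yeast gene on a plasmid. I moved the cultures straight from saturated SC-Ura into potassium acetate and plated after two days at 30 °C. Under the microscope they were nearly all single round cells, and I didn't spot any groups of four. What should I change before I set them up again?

Your diploids almost certainly didn't sporulate, so there were no haploids to select. Magic Marker strains come from the S288C background, which sporulates poorly and needs richer pregrowth, a lower temperature and more time.

Patch fresh transformants from SC-Ura onto freshly made GNA presporulation plates (5% glucose, 3% nutrient broth, 1% yeast extract, 2% agar) and grow overnight at 30 °C. Repatch for one more night, but no longer, to limit plasmid loss. Wash the cells in water and resuspend at an OD600 of about 1 in 2 mL of 1% potassium acetate with 0.005% zinc acetate. Add histidine and leucine at about 20 mg/L each to cover the diploid's auxotrophies. Roll in loosely capped tubes at 23 to 25 °C for five to seven days, since sporulation needs plenty of air.

Check under the microscope before plating. Even a few percent asci is enough. Spread 100 µL of undiluted and tenfold diluted culture with and without G418, and keep the rest at 4 °C for replating.

If there are no asci by day ten, check growth on YP-glycerol, because petites cannot sporulate, and switch to transformants that grow on it. If you see asci but the plates without G418 stay blank, test the medium with a known MATa Magic Marker haploid carrying a URA3 plasmid.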